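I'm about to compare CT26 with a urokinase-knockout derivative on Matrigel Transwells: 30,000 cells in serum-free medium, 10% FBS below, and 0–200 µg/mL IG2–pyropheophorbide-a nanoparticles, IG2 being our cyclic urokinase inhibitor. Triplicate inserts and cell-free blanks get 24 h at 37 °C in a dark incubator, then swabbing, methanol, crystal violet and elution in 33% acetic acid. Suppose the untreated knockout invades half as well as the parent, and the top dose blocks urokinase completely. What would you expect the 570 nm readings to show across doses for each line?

The knockout tells you how much invasion can happen without the cells' own urokinase, so it sets the floor that a specific inhibitor should approach. It also has no target of its own for IG2, which makes it a useful check on anything else the particles do.

The main alternative is that the top dose kills cells in the dark, leaving fewer to cross. It is a substantial exposure, roughly 100 µM if the conjugate is around 2 kDa, and the cells start without serum. However, pyropheophorbide-a kills mainly through light-driven singlet oxygen, and peptide-linked, assembled forms generally have low dark toxicity. To mimic the whole expected effect, it would have to remove about half the invading cells, which seems unlikely with a dark incubation and dim light during setup. It would also pull down the knockout, so your design would expose it.

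Retained pigment could add to the reading, but it absorbs weakly at 570 nm compared with crystal violet. Swabbing and methanol should remove most of it, and dose-matched blanks cover what sticks to the insert. It is unlikely to conceal a twofold change.

I would expect the parent's blank-corrected absorbance to fall with dose and level off at about half its untreated value, while the knockout stays approximately flat at that same level. With untreated parent set to 1.0, the parent goes from 1.0 to about 0.5 and the knockout remains near 0.5, so the curves meet by 200 µg/mL. The dose at which the parent reaches 0.75 cannot be predicted from these facts. Neither line should approach zero, because other proteases and urokinase-independent movement remain. A clear decline in the knockout would be the reason to check dark viability, but convergence on a flat knockout line is the likeliest result.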